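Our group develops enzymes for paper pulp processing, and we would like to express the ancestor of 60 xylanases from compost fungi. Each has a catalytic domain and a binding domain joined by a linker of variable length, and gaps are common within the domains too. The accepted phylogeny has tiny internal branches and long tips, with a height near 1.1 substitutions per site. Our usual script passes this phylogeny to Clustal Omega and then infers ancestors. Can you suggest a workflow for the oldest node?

Switch your main aligner to MAFFT E-INS-i, run as `mafft --genafpair --maxiterate 1000`. It suits several alignable domains separated by variable stretches, and it generally gives better roots in difficult families than phylogeny-aware aligners do. Your script has a weakness exactly where you need accuracy: supplying the true phylogeny to Clustal Omega, or to PAGAN, can degrade the oldest nodes even as younger ones improve.

Next, get a second opinion from PRANK with the accepted phylogeny supplied, as that program gains from it at all depths. Leave both alignments untrimmed. Run marginal reconstruction with likelihood-based indel inference, using the accepted phylogeny both times.

Then lay the two ancestors side by side and regard conflicts as unresolved. Check their lengths against the fungal enzymes. Failing to bring homologous residues together seems more harmful than packing columns too tightly, and an inflated ancestor is the warning sign.

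These preferences derive from simulated proteins and may not hold for yours. If the choice is close, evolve artificial sequences on your phylogeny and compare the pipelines at the oldest node alone.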